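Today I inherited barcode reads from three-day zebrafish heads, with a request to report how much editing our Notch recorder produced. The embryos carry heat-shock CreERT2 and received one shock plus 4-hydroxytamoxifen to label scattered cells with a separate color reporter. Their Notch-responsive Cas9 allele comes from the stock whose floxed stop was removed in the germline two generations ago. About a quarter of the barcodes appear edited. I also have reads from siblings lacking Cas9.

These reads arise when a cell activates the Notch-responsive promoter, makes Cas9 and repairs a cut barcode imperfectly. Its descendants inherit the edit. In many recorders there is an earlier requirement, because CreERT2 must first remove a stop cassette.

When that requirement applies, a low edited fraction after one shock makes me suspect the induction. Each burst of CreERT2 probably unlocks few cells, and a few widely spaced shocks hardly help. I would then use an early shock followed by 16 short thermocycler pulses, with embryos in individual tubes of 4-hydroxytamoxifen, and accept larger deletions.

These embryos, however, inherited an allele that already lacks the stop. Every cell starts with Cas9 unlocked, and the shock was needed only for the color label. Further pulses would have nothing to excise from the recorder.

I will therefore analyze the reads as usual. I will align them, call edits at the target sites and use the siblings lacking Cas9 to estimate background errors. For each head, I will report edited barcodes divided by mapped barcodes, along with the unmappable fraction.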